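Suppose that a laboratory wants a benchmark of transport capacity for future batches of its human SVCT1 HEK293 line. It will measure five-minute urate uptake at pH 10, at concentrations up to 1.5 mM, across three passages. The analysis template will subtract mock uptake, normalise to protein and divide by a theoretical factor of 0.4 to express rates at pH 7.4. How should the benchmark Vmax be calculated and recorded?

Two of these adjustments come from measurements, whereas the third comes from a model. An assumed conversion passes its error into every result, and replication cannot expose it, because all replicates are scaled alike.

This factor supposes that the half of the urate present as dianion contributes nothing and that alkali further weakens transport. Dividing by it multiplies every rate by 2.5. The recorded Vmax would be 2.5 times the measured one, and a healthy batch later assayed without the template would appear to have lost most of its capacity.

There is no basis for that discount. In five-minute assays, SVCT1-mediated urate uptake at pH 10 is close to that at pH 7.4. This tolerance has no known explanation, and the evidence leaves room for modest differences.

The laboratory should remove the factor and compare mock-subtracted clearances of 10 µM labelled urate in sodium-matched buffers, using 20 mM CAPS at pH 10. A ratio near one, with intact cells and linear uptake, justifies the alkaline series. Each clearance is then multiplied by total urate concentration and fitted to v = Vmax × S/(Km + S). The fit will be imprecise because Km lies near the highest concentration. Since tracer agreement establishes only a similar Vmax/Km, the benchmark should be recorded unscaled, with its confidence interval, as Vmax at pH 10.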